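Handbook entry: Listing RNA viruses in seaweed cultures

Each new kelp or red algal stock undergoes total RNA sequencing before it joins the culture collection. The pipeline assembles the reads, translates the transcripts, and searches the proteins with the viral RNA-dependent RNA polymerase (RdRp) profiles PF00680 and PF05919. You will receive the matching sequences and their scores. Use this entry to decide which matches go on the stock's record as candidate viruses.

1. Build a tree of each profile's source alignment and label groups using characterized members. These alignments have included reverse transcriptase (RT) relatives, so algal intron proteins can match strongly.
2. Where both groups occur, train separate RdRp and RT profiles, because stricter cutoffs on a mixed profile cannot reliably separate them. Otherwise, use known RTs for the competing profile.
3. Calculate RdRp bits minus RT bits for every match, since this shows which family fits better.
4. Send only positive differences for further validation. Log near ties as unresolved, because they favour neither origin.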